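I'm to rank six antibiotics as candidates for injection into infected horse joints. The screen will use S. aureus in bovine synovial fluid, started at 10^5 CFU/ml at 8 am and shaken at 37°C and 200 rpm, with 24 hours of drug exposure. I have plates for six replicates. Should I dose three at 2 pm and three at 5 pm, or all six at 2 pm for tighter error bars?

The second option is tempting, but these schedules treat a growing thing at different ages. If its structure changes in between, they are asking different questions, and no amount of replication at one age tells me about the other.

By 2 pm my cultures will be six hours old, and should hold aggregates of 5–30 µm. By 5 pm they may have clumps that I can see. Neither is an artefact: microscopic aggregates turn up in patient aspirates, and infected horse joints can develop visible clumps within a day. I don't know whether size will reorder the drugs. If it does, dosing only at 2 pm could give me a precise ranking that discards the best drug for clumps.

I'll split the plates, then, but define the two sets by size and treat the hours as provisional. Other labs don't all find the same behaviour, so I need a pilot with our isolate, fluid lot and plates, imaged before, at and after six hours. The first set gets its drugs when most cells are in 5–30 µm aggregates and no clumps show. The second waits until clumps are visible. For each, I'll add an equal volume of double-strength drug in synovial fluid, and measure killing against dispersed counts from parallel wells taken at that dosing. I'll rank the drugs separately for each size, and name an overall winner only if it holds up in both.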